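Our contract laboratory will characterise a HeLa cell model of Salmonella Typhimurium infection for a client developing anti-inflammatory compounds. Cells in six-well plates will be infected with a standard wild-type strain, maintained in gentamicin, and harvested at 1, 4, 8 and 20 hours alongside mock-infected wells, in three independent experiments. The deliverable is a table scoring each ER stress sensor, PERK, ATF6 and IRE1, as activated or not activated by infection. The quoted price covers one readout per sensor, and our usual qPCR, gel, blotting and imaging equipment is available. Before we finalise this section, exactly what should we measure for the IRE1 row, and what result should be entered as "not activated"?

It helps to lay out what happens when IRE1 switches on. The protein clusters and phosphorylates itself, and its RNase then cuts XBP1 messenger RNA, which is rejoined and translated. The usual assay measures that spliced RNA. Your table, however, makes a claim about the sensor, so we need to ask whether the two could disagree.

With a chemical stressor they generally move together. During infection that is less assured, because spliced RNA also depends on the supply of transcript, its delivery to the membrane, ligation and decay. XBP1 protein adds a dependence on translation, which infection and PERK can both reduce. Phosphorylated IRE1 can also signal through TRAF2 towards JNK and NF-κB without needing XBP1. A negative splicing result could therefore hide the very activity an anti-inflammatory client cares about. Measuring JNK would not help, since Salmonella stimulates it by other routes.

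Phosphorylation of IRE1 itself is closer to your question. Phospho-specific antibodies can be unreliable, but a Phos-tag gel slows the phosphorylated protein so that a total IRE1 antibody detects both forms on ordinary blotting equipment. Taking the shifted fraction also prevents a rise in total protein from looking like activation.

Each lysate mixes infected cells with bystanders, so any negative describes the culture as a whole, which is what the client will treat. Gentamicin is accounted for by identically treated mocks. Your four harvests cover early and late responses, provided you score them separately.

Measure the phosphorylated fraction of IRE1α by Phos-tag immunoblot, including thapsigargin-treated cells as a positive control. Enter "not activated" only if no time point shows a reproducible increase over matched mock across the three experiments while that control clearly shifts. A failed control makes the run unscorable. I am moderately confident in this choice, since splicing missing the activation is a risk, not a certainty.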